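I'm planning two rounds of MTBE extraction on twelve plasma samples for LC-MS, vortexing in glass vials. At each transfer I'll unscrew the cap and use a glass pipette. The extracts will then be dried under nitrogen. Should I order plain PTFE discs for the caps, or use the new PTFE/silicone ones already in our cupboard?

Best answer. Plasticizers from tubes and tips are the usual fear with MTBE, but you are working in glass. You will also be shaking solvent against a coated seal, which matters whenever a break in the coating lets liquid extract what lies behind it.

That happens on robots, where repeated needle punctures fracture the PTFE and vortexed MTBE pulls polysiloxanes out of the silicone. Those systems need plain PTFE discs, which cut the peaks more than a hundredfold, and a conical side-port needle to avoid coring them.

Your caps, however, come off for every transfer. Nothing pierces the facing, so the solvent meets only intact PTFE. Use the PTFE/silicone caps from the cupboard, screw them down snugly and vortex as planned.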